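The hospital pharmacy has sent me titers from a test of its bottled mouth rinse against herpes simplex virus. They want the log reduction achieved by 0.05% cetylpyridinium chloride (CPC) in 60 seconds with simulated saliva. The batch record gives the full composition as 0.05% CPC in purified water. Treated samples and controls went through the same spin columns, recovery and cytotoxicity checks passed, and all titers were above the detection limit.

I will calculate the reduction in the ordinary way and report it as the activity of 0.05% CPC under these conditions. For each independent run, that means log10(control titer / treated titer), followed by the mean and spread of those values.

I would hesitate to credit a rinse's result to its active if the bottle also held something that could suppress it. Benzoate can weaken CPC, and other aromatic or hydrophobic anions would deserve suspicion too. In that case I would need CPC tested separately, with those ingredients added back. This batch contains only CPC and water, so the pharmacy has already tested the active alone and there is nothing to add back.

The controls were processed identically, the assay checks passed, and the surviving virus was measurable. I can therefore give a numerical estimate without requesting further treatments. My report will state the virus, concentration, simulated saliva load and 60-second contact. It will describe inactivation in vitro, since persistence in a patient's mouth is a clinical question.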